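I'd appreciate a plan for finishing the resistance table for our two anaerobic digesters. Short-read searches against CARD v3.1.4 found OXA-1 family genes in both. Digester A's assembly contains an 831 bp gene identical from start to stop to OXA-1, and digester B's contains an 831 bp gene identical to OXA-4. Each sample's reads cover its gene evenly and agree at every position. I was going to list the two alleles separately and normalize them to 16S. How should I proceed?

Your two names can stand. Closely related labels need merging when one reference is merely a shortened copy of another. For example, your CARD release lists parts of OXA-4 as OXA-33 and OXA-140. Someone holding only those read labels would need to follow them to the matching full-length allele and confirm it by assembly, instead of picking the family's best-known name.

You already have two complete genes of equal length with real sequence differences, each supported by its own sample's reads. Neither is a fragment of the other, and combining them would erase a difference between the digesters.

Continue with ordinary quantification. For each digester, count every read mapping to its assembled gene once, and obtain the 16S count from the same library. Calculate copies per 16S rRNA gene as (gene reads / 831) / (16S reads / 16S length). Enter OXA-1 for digester A and OXA-4 for digester B, noting that both belong to the OXA-1 family and were identified from complete assembled genes.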